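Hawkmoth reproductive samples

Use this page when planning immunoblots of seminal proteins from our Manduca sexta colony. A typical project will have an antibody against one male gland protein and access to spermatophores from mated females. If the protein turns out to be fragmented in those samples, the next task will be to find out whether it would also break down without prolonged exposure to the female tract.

Samples from mated females cannot answer this, as all of them have had that exposure. In laboratory Spodoptera exigua, males finish their spermatophores externally when the female is removed five minutes into mating, and the seminal protein PBP4 still gets cleaved, most likely by a male enzyme. The procedure is not established for Manduca, so treat your first attempt as a pilot.

1. Gently withdraw the female five minutes after coupling starts, to stop further contact. That timing is borrowed from S. exigua.
2. Keep the male alive and watch for a completed spermatophore, because this determines whether you can proceed.
3. If he finishes one, collect it, along with one from a natural mating for comparison.
4. Freeze both finished samples equally long after coupling began and extract them alike, since cleavage increases with time.
5. Blot them with virgin male accessory glands, which show the protein before transfer.

If the external sample contains fragments that the glands lack, record that cleavage proceeds without the female's continued presence.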